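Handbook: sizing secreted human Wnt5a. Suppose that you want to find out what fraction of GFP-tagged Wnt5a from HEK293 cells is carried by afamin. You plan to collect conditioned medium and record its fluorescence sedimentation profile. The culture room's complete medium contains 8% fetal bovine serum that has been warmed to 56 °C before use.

1. Split a fresh serum lot and heat only half. Preheating can deplete the afamin complex, as it does for tagged Wnt3a, but Wnt5a needs its own check.
2. Condition both media in parallel, so that only serum treatment differs.
3. Compare the complex's share of total fluorescence. Count large assemblies too, without assuming that they are inactive.
4. If the share holds, keep the usual medium. If it drops, first try unheated serum or titrated purified afamin.
5. If you cannot compare, use unheated serum to keep heating out of your estimate.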